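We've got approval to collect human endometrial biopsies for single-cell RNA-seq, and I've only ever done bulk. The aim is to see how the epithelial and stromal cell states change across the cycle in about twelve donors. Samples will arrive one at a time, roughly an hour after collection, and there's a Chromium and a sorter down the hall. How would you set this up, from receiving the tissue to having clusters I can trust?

I'd cryopreserve and run mixed-stage pools, so batch doesn't track cycle stage.

1. Record LH timing, progesterone and hormone use, and fix a piece for dating.
2. Transport cold, mince and slow-freeze in CryoStor CS10.
3. Pilot fresh against frozen. If epithelium suffers, fix fresh suspensions for Flex instead.
4. Digest with collagenase (about 1 mg/mL) and DNase for 30 to 45 minutes at 37°C. Catch glands on a 40 µm strainer, dissociate with TrypLE and recombine.
5. Sort only if viability is below 80%.
6. Pool four donors per lane, targeting 16,000 cells at 30,000 reads each. Save DNA for genotype demultiplexing.
7. Remove doublets, ambient RNA and damaged cells. Attached epithelial neighbors can escape sorting and demultiplexing, pushing doublets above the loading estimate. Before naming a mixed-marker cluster, check for doublet signs: higher counts, no unique markers and expression matching its two parent types averaged.
8. Integrate cautiously to preserve cycle effects. Trust cleaned clusters that recur across donors, and compare stages by donor-level pseudobulk.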